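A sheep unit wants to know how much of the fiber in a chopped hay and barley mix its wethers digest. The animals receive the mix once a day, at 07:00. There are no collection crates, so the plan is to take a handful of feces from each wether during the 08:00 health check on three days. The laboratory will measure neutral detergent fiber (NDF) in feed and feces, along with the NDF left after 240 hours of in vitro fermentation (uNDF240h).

The calculation follows from a daily balance, and deriving it shows which feces you need.

1. Let I be daily dry matter intake and F be daily fecal dry matter output. Let Md and Mf be uNDF240h concentrations in diet and feces, and Nd and Nf be NDF concentrations, all on a dry matter basis.
2. Treat uNDF240h as an indigestible marker. What enters must leave, so I × Md = F × Mf, and F/I = Md/Mf.
3. The undigested share of NDF is (F × Nf)/(I × Nd).
4. Substitution gives digestibility (%) = 100 × [1 − (Md/Mf) × (Nf/Nd)].

Step 2 holds for a whole day's feces. A handful can replace them only if it has the same ratio of NDF to marker. Meals and rumination probably move digesta unevenly, and if the marker swings proportionally more than NDF, marker-poor samples give low digestibility. At 50% digestibility, a ratio just 4% too high costs two points. Returning at 08:00 every day repeats any such error.

In dairy cows fed a dry mixed ration each morning, marker and calculated digestibility tend to be lowest 0–4 hours after feeding and near their peak at 12 hours. One sample at 8 hours, or the average of samples at 12 and 24 hours, comes closer to the daily mean. That evidence is limited and does not cover sheep, so establish their curve first:

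1. Sample several wethers at 2–3 hour intervals around the clock, over three days.
2. Dry the samples, and pool equal dry weights from part of each into one composite per animal.
3. Analyze the composites and the separate time points, and apply the formula.
4. Subtract each animal's composite result from its result at each candidate time, starting with 15:00 and the average of 19:00 and 07:00.
5. Reject any schedule whose differences consistently share one sign. If none passes, keep using composites.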